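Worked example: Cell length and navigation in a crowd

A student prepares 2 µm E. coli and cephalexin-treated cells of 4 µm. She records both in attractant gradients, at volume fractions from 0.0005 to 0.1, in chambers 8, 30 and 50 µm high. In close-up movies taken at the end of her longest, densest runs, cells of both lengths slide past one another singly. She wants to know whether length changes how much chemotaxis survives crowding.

A length comparison becomes ambiguous when elongation also makes cells stick together. Cephalexin can do this in E. coli expressing Antigen 43, even when dilute swimming looks normal, and both lengths must then be studied in a validated flu deletion. Here, however, the cells remain separate under the conditions most favorable to clumping. The student can keep her strain and analyze her recordings directly.

1. Assign each recording the volume fraction measured in its field of view, because migration changes local density. Confirm the gradient with a dye.
2. Compute the flow spectrum, E(q) = q⟨|ṽ(q)|²⟩/(A⟨v²⟩), where ṽ is the Fourier transform of velocity, q is the wavenumber and A is the image area. Locate its peak q* at high density. The vortex size is π/q*, and the collective amplitude is the excess of E(q*) over its dilute value.
3. Obtain the swimming speed v₀ separately for each density, as it may change twofold. If using differential dynamic microscopy, read the long cells' speed from the low-q plateau. Higher wavenumbers give values that are too low.
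4. Calculate the chemotactic coefficient as drift/(motile fraction × v₀²). Express it relative to the dilute coefficient for the same condition, which removes the advantage that longer cells already have in isolation.
5. Graph the relative coefficient against collective amplitude. If both lengths follow one curve, collective flow is a plausible explanation for their different responses to crowding.

As a rough guide, expect vortex size to follow chamber height down to a floor of around 20 µm. Chemotaxis may peak near a volume fraction of 0.01 and then fall steeply. Longer cells may swirl less and retain more chemotaxis in the deeper chambers, with little difference in the shallowest. These expectations rest on limited evidence, so she should test them against her own curves.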